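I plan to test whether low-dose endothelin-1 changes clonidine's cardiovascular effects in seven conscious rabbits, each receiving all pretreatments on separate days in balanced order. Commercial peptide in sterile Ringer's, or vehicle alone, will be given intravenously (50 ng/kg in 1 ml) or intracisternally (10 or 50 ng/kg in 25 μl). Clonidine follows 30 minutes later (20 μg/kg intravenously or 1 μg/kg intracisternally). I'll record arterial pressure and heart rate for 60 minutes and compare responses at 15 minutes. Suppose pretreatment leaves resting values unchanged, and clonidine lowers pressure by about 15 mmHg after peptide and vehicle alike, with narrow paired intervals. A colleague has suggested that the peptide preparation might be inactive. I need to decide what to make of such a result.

An inactive preparation would produce the same recordings as an active peptide that does not interact with clonidine, and narrow intervals cannot separate the two. The question is how likely inactivity is. Endothelin-1 is a well-characterised, reasonably stable, disulfide-bonded peptide, and Ringer's is an ordinary vehicle for it. Nothing described would destroy it. Unchanged resting values are also unsurprising: 50 ng/kg is only about 20 pmol/kg, circulating peptide is cleared within minutes, and low doses are useful precisely because they leave the baseline undisturbed. Near-total failure of properly stored commercial material is possible, but there is no particular evidence for it.

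Partial loss through adsorption to tubes and catheters is more plausible. For a rabbit of roughly 2.5 kg, the intravenous solution would be about 50 nM and the intracisternal solutions about 0.4 and 2 μM. Loss would matter most for the dilute intravenous dose. The highest intracisternal dose would need to lose 80% merely to fall to the lower one, which is unlikely with fresh dilutions and a proper flush. Modest losses would slightly reduce the doses tested without emptying the experiment of meaning.

Meanwhile, the 15 mmHg fall shows that clonidine worked and leaves room for either attenuation or enhancement. The narrow paired intervals exclude a large change in either direction.

The likeliest reading is therefore a real negative result: at these doses and routes, endothelin-1 given 30 minutes beforehand does not appreciably alter clonidine hypotension at 15 minutes. It should be reported with the paired differences and intervals, with heart rate assessed separately and no extension to higher doses. Showing a pressor response to a larger intravenous dose from the same stock would answer the colleague cheaply, but the suggestion alone is no reason to discard the finding.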